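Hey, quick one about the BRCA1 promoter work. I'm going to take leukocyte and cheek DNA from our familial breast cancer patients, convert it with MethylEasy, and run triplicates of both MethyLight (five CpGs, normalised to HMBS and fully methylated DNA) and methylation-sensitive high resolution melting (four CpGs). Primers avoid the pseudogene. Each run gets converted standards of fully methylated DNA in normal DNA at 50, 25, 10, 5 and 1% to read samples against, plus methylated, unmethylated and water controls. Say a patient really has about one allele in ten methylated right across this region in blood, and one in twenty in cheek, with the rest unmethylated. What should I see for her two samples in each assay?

I first wonder about amplification bias. After conversion, methylated alleles are richer in GC than unmethylated ones, so the two may amplify unequally in the melting assay. A twofold bias could make 10% look like roughly 5% or 20% if I read the raw signal, and that much is plausible. But your standards contain the same two kinds of allele and undergo the same conversion and PCR, so the bias largely cancels. MethyLight selectively amplifies methylated template and compares it with fully methylated DNA, so competition matters little there. Patchy methylation could make the assays disagree, but her alleles are methylated right across the region.

I also consider whether enough cheek DNA survives conversion. With only 100 amplifiable copies, 5% means about five methylated molecules, and the replicates would scatter. With roughly 1,000 copies, about 3 ng of intact converted DNA, sampling error is around 15% of the value per well, comfortably below a twofold difference. Ordinary inputs should manage that, and a late HMBS signal would flag a poor sample.

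So I expect MethyLight to give about 10% of the fully methylated reference in blood and about 5% in cheek, with cheek crossing threshold roughly one cycle later after HMBS normalisation. In the melting assay, both should show a lower-temperature unmethylated component and a distinct higher-temperature methylated one. Blood should track the 10% standard and cheek the 5% standard, both clearly separated from the 1% standard and the unmethylated control.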